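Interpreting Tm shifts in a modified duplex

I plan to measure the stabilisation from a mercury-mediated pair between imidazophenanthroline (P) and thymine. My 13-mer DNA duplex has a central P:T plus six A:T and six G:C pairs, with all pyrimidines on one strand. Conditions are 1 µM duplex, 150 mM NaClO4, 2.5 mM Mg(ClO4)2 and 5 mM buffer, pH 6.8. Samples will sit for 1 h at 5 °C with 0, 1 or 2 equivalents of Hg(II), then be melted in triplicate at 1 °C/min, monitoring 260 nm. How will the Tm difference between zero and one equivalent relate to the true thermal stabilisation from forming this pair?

The shift reports the intended pair provided that the first equivalent of Hg(II) goes mainly to P:T. Could the other six thymines or the backbone take it instead? Phosphate binds Hg(II) weakly, and strong binding to natural DNA mainly involves bridging two thymine N3 atoms. This duplex has no T:T mismatch, and those six thymines are already paired with adenine during the cold incubation. P:T, by contrast, offers a chelating phenanthroline directly opposite an available thymine. With only one Hg(II) per duplex, that site should dominate. Some binding to the released pyrimidine strand is possible on melting, but it would trim the shift and could not mimic stabilisation. Perchlorate barely competes for mercury, and the salts are identical across samples.

The Tm difference between zero and one equivalent should therefore be a good measure of the thermal stabilisation from forming P–Hg(II)–T under these conditions. Expect a clear rise with the first equivalent and little further gain with the second, as befits a single filled site.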